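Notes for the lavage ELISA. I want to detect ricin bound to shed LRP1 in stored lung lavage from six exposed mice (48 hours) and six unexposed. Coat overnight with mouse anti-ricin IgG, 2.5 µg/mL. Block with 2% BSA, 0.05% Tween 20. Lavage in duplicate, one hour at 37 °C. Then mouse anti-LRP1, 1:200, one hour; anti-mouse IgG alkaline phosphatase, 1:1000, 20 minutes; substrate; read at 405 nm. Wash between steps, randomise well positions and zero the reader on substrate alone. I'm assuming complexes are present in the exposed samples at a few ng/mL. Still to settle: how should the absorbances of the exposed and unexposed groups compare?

The signal depends on what the conjugate binds. Both the capture and detection antibodies are mouse, so anti-mouse IgG will bind the coating antibody directly in every well, with or without complex. BSA will not mask it, and zeroing on substrate alone will not subtract it.

Could sticky proteins or free LRP1 from injured lungs create a false difference? They might add a little, but the coat offers roughly 250 ng of IgG per 100 µL well. Even partial adsorption dwarfs both that contribution and the few tenths of a nanogram of complex.

To fix this, use directly labelled anti-LRP1, or biotinylated anti-LRP1 with streptavidin-phosphatase, which also avoids detecting the mice's own IgG in lavage. Include coated wells without lavage and wells coated with irrelevant IgG.

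As written, exposed and unexposed samples should give similarly high, possibly saturated absorbances, as would buffer in a coated well. The comparison will not reveal whether complexes are present.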